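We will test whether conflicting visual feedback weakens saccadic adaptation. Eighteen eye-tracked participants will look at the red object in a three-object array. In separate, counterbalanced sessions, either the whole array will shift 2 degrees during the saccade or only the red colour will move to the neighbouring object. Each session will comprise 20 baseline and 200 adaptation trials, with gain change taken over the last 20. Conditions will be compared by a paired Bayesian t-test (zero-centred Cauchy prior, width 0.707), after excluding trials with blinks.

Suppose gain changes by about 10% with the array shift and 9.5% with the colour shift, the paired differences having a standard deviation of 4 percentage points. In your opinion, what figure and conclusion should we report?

A paired Bayesian t-test compares how well the observed differences are predicted by zero effect and by a range of standardised effects specified by the prior. Here the mean difference is 0.5 percentage points and its standard error is 4/√18, or 0.94. This gives t(17) = 0.53 and a standardised effect of about 0.13. With your two-sided prior, BF01 is roughly 3.6.

Wider priors favour the null more because they predict large effects that did not occur, so could the chosen width be producing this support? Widths of 0.5, 1 and 1.41 give BF01 values of roughly 2.8, 5 and 7. The strength varies, but the direction holds. A very narrow prior would bring the factor towards 1, but would concern differences of only a point or so, rather than substantial weakening of a 10% adaptation. The 95% confidence interval, which needs no prior, agrees: it runs from about −1.5 to 2.5 points, making a loss of more than about a quarter of the adaptation implausible.

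Report BF01 ≈ 3.6 (BF10 ≈ 0.28), together with the prior, the two means and that interval. The conclusion is that adaptation was similar in the two conditions, with moderate evidence that conflicting feedback did not alter it.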